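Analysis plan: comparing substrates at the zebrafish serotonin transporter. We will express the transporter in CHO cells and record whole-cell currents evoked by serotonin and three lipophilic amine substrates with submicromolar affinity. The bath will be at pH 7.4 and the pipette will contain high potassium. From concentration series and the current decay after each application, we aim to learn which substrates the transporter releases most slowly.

Decay will be fitted after switching directly from a low, nearly saturating substrate concentration into saturating blocker within 100 ms, treating serotonin identically. At the human transporter in HEK293 cells, such amines can give small currents and bell-shaped curves at pH 7.4. External pH 5.5 restores saturation, but rebinding in buffer can still create the entire apparent rate difference from serotonin. For zebrafish this is only a risk, and labs' results differ, so we will compare buffer with blocker at both pH values. We will adopt acid only if it helps and preserves serotonin's response, and reject buffer rates wherever blocker removes the tail.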